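"The supplement doesn't improve cell shape" is the hasty verdict when treated and untreated yeast mutants look alike. Yet the fluorescent actin reporter in both, Lifeact, may have partly corrected their shape already, probably by affecting actin turnover. Leftover abnormalities don't prove it innocent.

Any probe that eases a defect can make that defect look unimportant.

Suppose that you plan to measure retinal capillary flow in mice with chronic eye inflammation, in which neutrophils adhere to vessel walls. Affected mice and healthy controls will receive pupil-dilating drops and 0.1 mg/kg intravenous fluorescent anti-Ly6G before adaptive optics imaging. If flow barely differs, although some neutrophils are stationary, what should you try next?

Here too, the probe contacts the structure at fault.

| Yeast | Retina |
|---|---|
| Lifeact on actin | Antibody on neutrophils |
| Shape partly corrected | Flow possibly improved |
| Actin still abnormal | Some cells still stalled |

You might wrongly decide that adherent cells don't impede flow.

In the brains of amyloid mice, even non-depleting anti-Ly6G at this dose can raise flow, unlike in wild-types, probably by reducing adhesion. That finding is not consistent across labs, and its extension to the retina needs checking. Whereas the yeast comparison needs a separate untagged strain, each mouse can supply its own baseline. Record flow in animals that have never had antibody, then inject and follow the same capillaries in both groups, alongside vehicle controls. Look for a rise peculiar to antibody-treated, inflamed eyes, and take the deficit from the initial recordings.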